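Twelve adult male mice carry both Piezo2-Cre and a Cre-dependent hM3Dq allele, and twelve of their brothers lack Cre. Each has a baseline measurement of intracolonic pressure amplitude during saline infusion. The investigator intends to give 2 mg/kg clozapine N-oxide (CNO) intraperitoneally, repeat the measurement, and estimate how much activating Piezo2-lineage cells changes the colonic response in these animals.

A hasty before-and-after difference would credit the receptor with the effects of handling, repeat infusion and CNO itself. Call those effects H and the activation effect A. Double transgenics change by A + H and Cre-negative brothers by H, so A = mean change in transgenics − mean change in controls.

This assumes normal breathing. That assumption fails in females of this cross, where even low or intrathecal doses cause dyspnea and expression must be confined to colonic afferents. These mice are all males, which tolerate 1–3 mg/kg. Inject as planned, record within one to two hours, and subtract.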